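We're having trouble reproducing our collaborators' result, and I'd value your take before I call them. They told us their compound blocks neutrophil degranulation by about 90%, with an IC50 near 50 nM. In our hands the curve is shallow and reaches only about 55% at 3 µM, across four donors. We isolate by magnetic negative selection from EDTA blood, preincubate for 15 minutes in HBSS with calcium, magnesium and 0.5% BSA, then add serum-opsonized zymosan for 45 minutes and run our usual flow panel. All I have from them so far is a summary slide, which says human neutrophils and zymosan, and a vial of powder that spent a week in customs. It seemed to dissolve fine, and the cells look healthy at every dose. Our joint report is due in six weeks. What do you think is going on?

I suspect you're running different assays, with opsonization and readout the likeliest differences. Their slide only says zymosan. Plain zymosan relies heavily on glucan recognition, whereas serum adds complement and IgG, engaging additional signaling routes. A compound that blocks one route could give 90% inhibition for them and a shallow, partial curve for you.

As for the readout, they may measure released elastase or myeloperoxidase, while your panel may include CD11b or CD66b, which are more easily mobilized and can be harder to suppress. Reanalyze your existing files marker by marker. Even CD63 can understate inhibition, depending on the pathway blocked, because it also reaches the surface on other vesicles. Both results could therefore be right, so measure released myeloperoxidase and run flow from the same wells.

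Next is albumin binding. Your 0.5% BSA is about 75 µM and could greatly reduce free compound if they work without protein. That usually shifts the curve rather than lowering its maximum, but you may not have reached a plateau. A longer preincubation on their side could also matter for a slow inhibitor.

I'd put the powder last, since most dry small molecules survive a week at ambient temperature. Still, send some for LC-MS to check identity and purity, and inspect your top dilution in buffer for precipitate.

Call now and ask for the full protocol and raw curves, particularly readout, opsonization, particle dose, buffer protein, timing, and any priming or cytochalasin B. Ask about isolation too, since gradient preparations can be more primed than yours. Request an aliquot of their working stock and their zymosan.

Meanwhile, compare plain and opsonized zymosan, each with and without BSA, from 1 nM to 10 µM in two donors. Give each condition its own unstimulated and matched DMSO controls, since plain zymosan stimulates more weakly. Include unstimulated wells with compound, in case it shifts resting marker levels, and save the supernatants for myeloperoxidase and their readout. Full inhibition with plain zymosan points to pathway dependence, while a leftward shift without BSA points to binding. Blocked release with a partial flow curve points to the readout.

If none of these explains it, run both stocks under their exact protocol by week three. That leaves time to confirm the result and report the conditions under which the compound works.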